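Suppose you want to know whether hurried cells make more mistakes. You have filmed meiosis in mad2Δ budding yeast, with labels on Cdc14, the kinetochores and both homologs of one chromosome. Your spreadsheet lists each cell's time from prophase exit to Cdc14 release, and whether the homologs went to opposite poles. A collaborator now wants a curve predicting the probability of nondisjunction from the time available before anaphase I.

Before fitting anything, think about your horizontal axis. Without Mad2, or without Mad1, Cdc14 frequently escapes the nucleolus ahead of metaphase I kinetochore splitting. A cell you have labeled as hurried may simply have released it early. Your times also combine a prolonged run-up to metaphase with an abbreviated metaphase, so equal totals can conceal quite different histories.

So film again with Rec8 tagged in place of Cdc14. For each cell, note when kinetochores recluster, when they split, and when bulk Rec8 starts its abrupt, lasting decline. That last event is anaphase onset, even though some Rec8 survives near centromeres. Verify that it coincides with poleward movement.

Now take the two successive intervals and enter them as separate predictors of nondisjunction. Please don't rescue the old spreadsheet by deleting cells whose events ran backward, because you would be selecting against the phenotype.

Run mad3Δ alongside, too. Its metaphase is short and its event order is normal, although its chromosomes have their own trouble associating with the spindle. A relationship confined to mad2Δ cannot be credited to checkpoint loss.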